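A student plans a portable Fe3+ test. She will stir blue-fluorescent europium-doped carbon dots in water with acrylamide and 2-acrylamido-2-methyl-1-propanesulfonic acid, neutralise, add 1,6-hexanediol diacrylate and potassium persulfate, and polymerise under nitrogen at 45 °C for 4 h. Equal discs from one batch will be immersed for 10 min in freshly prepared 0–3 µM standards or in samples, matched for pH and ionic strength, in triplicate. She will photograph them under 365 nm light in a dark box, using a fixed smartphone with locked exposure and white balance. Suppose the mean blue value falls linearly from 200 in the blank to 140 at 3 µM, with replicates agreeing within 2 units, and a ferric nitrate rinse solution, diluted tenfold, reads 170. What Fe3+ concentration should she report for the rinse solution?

We are measuring blue light from the embedded dots, so let's ask what could dim it besides iron. Persulfate radicals might alter the dots during polymerisation, changing their brightness or colour. However, every disc comes from the same batch, so that change is already built into the calibration. It would matter if it destroyed the response or made the discs uneven, and we have a linear 60-unit span with agreement within 2 units.

Could something else in the rinse mimic quenching? Nitrate at tens of micromolar or less absorbs negligibly at 365 nm. Acidity and salt could change emission or swell this charged gel, but both are matched, as are immersion time and camera settings. Without iron, we would therefore expect about 200. The observed drop of 30 is fifteen times the replicate spread, and a simple ferric nitrate solution offers no plausible alternative cause.

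Our slope is 60 divided by 3, or 20 units per µM. A reading of 170 gives 1.5 µM in the diluted sample, in the middle of the calibrated range. Multiplying by ten, she should report about 15 µM Fe3+ in the rinse solution, with roughly ±1 µM from reading repeatability.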